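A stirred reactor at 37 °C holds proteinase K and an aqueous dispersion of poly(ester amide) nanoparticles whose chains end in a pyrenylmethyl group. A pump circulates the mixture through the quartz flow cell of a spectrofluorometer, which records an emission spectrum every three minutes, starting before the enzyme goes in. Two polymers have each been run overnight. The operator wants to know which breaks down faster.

Pyrene's band ratio, R = I(387 nm)/I(376 nm), reports the label's immediate surroundings, and in these intact particles they already appear water-like. R therefore starts near 0.61, with no hydrophobic signal to lose. Hydrolysis changes those surroundings and raises R to about 0.67–0.69. Fragments may then aggregate, which could explain why R can partly fall back. One value can thus belong to two times, so endpoints cannot rank rates. Plot R(t) − R(0), confirm the direction in your flow cell with alkali-hydrolysed particles, and call the earlier-peaking polymer faster. The peak precedes complete degradation.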